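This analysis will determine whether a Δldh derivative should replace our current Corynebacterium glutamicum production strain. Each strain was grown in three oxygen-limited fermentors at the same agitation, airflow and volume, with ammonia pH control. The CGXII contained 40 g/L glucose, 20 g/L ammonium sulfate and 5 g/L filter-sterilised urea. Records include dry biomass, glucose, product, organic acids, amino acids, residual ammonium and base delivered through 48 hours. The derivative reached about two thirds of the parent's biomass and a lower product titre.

Poor Δldh growth can be misleading when urea has been left out of CGXII under ammonia pH control, because restoring it may remove most of the deficit. These vessels already contained the standard 5 g/L. Urea omission cannot explain the difference, so we will make the ordinary strain comparison without a rescue experiment.

1. We will check the pH, temperature, agitation and airflow logs against their set points. A vessel will be excluded only for contamination or a documented equipment fault, and any exclusion will be reported.

2. We will plot biomass, glucose and product against time for every vessel. Early growth and glucose uptake rates will be estimated over the same interval for both strains.

3. At 48 hours, we will calculate yield as grams of product formed per gram of glucose consumed, correcting for sampling and base addition. Volumetric productivity will be titre divided by elapsed time. Product per biomass will be titre divided by dry biomass concentration, and it will appear beside absolute titre because low biomass inflates the ratio.

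4. We will compare lactate, acetate, succinate and amino acids to confirm that lactate formation fell and to see where the carbon went. Ammonia delivered and residual ammonium will be tabulated as routine process data.

5. Each vessel will count as one replicate. We will report individual values, strain means and differences with Welch 95% confidence intervals, recognising that three vessels per strain give limited precision.

6. We will report reduced growth as a cost of the deletion under these conditions. Restricted NAD+ regeneration is a reasonable interpretation, although these measurements do not prove it.

7. The derivative will advance to a fed-batch comparison only if its yield or product per biomass is high enough to justify pursuing it despite the lower titre. Otherwise, we will retain the parent.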